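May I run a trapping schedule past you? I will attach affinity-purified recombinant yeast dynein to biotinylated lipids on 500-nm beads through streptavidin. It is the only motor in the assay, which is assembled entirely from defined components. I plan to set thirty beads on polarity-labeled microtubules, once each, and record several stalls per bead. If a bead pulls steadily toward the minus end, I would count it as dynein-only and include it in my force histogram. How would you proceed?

Proceed with one placement per bead, as you propose.

One-way stalls mislead when a bead could have collected opposing motors. Lipid-coated beads loaded from rat brain or Dictyostelium releasate usually keep to one direction while on a microtubule, and many take the opposite direction after being freed and brought back. That is why such beads are lifted, released and retested before their motors are assigned.

In your defined assay, dynein is the only motor available. No kinesin can be waiting on the far side of the bead, and none can be shut out by a dynein team that engaged first. Your assignment follows from what you put in the chamber.

Calibrate the trap as usual, lower each bead onto a microtubule, and record its stalls. Measure each plateau's distance from the trap center and multiply by the stiffness to obtain the force. Then move to the next bead, and enter the minus-directed stalls from all thirty in your histogram as dynein-only events.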